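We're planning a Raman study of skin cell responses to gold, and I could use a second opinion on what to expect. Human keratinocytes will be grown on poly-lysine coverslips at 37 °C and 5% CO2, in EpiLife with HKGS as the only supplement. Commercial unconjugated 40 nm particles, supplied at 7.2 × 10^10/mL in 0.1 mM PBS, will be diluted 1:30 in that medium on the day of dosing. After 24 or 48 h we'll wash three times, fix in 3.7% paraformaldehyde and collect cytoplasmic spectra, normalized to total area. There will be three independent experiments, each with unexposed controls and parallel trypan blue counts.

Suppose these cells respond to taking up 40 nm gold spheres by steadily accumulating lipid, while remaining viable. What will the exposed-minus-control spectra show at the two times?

I start from what Raman measures, the vibrations of material in the focal volume. After area normalization, lipid accumulation appears as a gain relative to protein. Paraformaldehyde without solvent or detergent should leave that lipid largely in place.

Will the cells actually meet 40 nm spheres? Unconjugated gold can aggregate in salty, serum-free medium. However, 2.4 × 10^9 particles/mL offer only about 0.12 cm² of surface per mL, needing roughly 0.05 µg of protein to coat it. Standard HKGS supplies transferrin and pituitary extract at roughly a hundred times that or more. I estimate coating in seconds or less, against about a minute between particle collisions. Some clustering is possible, but too little, I expect, to prevent uptake. I'd add the gold to fully supplemented medium with prompt mixing and check that its plasmon peak stays near 530 nm, using a long-path cuvette.

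Could gold imitate or hide lipid? Clusters in endosomes can enhance nearby molecules' signals, especially with red or near-infrared excitation, and those spectra would distort an area-normalized average. At about 1.5 µg/mL of gold, I'd expect localized hot spots, recognizable before normalization by their brightness, raised background and erratic peaks. With no lipid response, I'd see those outliers over an otherwise flat difference, rather than a consistent lipid pattern in ordinary spectra.

So I expect positive lipid bands near 1065, 1300 and 1440 cm⁻¹, plus 2850 cm⁻¹ if recorded, with 1655 and 1740 cm⁻¹ contributions if the lipid is unsaturated and esterified. They should be present at 24 h and larger at 48 h, approaching double for a steady, modest accumulation. Protein features such as 1003 cm⁻¹ will dip through normalization, without implying protein loss, and trypan blue viability should match the controls.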